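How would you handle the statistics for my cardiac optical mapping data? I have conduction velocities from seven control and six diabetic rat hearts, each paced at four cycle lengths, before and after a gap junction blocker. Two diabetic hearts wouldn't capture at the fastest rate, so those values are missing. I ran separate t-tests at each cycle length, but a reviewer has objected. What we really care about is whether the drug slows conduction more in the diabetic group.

I would fit one linear mixed model to all the data. Separate t-tests multiply your comparisons and ignore the links between measurements from the same heart. Your question is answered by the group by drug interaction, which tests directly whether the slowing differs between groups.

I would analyze log conduction velocity, so that effects become percentage changes, which is helpful if diabetic hearts start slower. Treat cycle length as categorical. In R, with lmerTest:

lmer(log(CV) ~ group * drug * CL + (1|heart) + (1|heart:drug) + (1|heart:CL), data = d)

The heart:drug term matters because it lets each heart have its own drug response. Without it, the four cycle lengths can act as independent replicates and exaggerate significance.

- Use emmeans with Kenward-Roger degrees of freedom to estimate the group difference in drug effect, averaged over cycle lengths. Make this your primary test.
- Treat the three-way interaction, which asks whether that difference depends on rate, as secondary. Apply a Holm correction to any comparisons at individual cycle lengths.
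- Keep the two incomplete hearts, without imputing values. Loss of capture probably marks the most affected hearts, which the model cannot fully correct for, so report whether it occurred before or after the drug and repeat the analysis without the fastest rate.
- Check the residuals, and drop heart:CL if its variance is estimated as zero.

For a simple cross-check or fallback, average each heart's log after/before ratio over the three complete cycle lengths, then compare the seven controls with the six diabetics using Welch's t-test. Repeated measures ANOVA on those three rates is also reasonable, but including all four would discard two diabetic hearts.

Plot every heart's paired values, and report the percentage slowing in each group alongside the interaction estimate and its 95% confidence interval. With thirteen hearts, a nonsignificant result may still be compatible with a meaningful difference, and the interval will show that.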